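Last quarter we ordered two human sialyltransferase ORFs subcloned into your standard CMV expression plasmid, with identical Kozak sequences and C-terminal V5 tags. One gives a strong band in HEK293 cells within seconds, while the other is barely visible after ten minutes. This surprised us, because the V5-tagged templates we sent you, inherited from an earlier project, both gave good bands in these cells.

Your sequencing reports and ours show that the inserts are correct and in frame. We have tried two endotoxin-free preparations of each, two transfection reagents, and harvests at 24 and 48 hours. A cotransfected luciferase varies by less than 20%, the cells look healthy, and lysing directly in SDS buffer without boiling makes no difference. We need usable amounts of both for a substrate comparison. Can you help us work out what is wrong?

The likeliest cause is our vector. A backbone can limit one ORF far more than a related one, even with identical Kozak sequences and tags, possibly through its 5′ UTR.

Blot all four old and new constructs side by side. If the gap appears only in our vector, use your original plasmids, provided they encode the same proteins. Please send us the old maps so we can compare the regions between promoter and start codon. For the substrate comparison, match enzyme levels by V5 signal, even if that takes different vectors.

If you must keep this backbone, run qPCR and RT-PCR between the two UTRs on DNase-treated RNA, including no-RT controls.

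- If products are short, suspect cryptic splicing. Sequence them and silently mutate the donor.
- If RNA is full length but scarce, restore the old leader or any missing intron or WPRE, or codon-optimize.
- If RNA is normal, compare the leaders for upstream ATGs and blot the medium, since sialyltransferases can be shed.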